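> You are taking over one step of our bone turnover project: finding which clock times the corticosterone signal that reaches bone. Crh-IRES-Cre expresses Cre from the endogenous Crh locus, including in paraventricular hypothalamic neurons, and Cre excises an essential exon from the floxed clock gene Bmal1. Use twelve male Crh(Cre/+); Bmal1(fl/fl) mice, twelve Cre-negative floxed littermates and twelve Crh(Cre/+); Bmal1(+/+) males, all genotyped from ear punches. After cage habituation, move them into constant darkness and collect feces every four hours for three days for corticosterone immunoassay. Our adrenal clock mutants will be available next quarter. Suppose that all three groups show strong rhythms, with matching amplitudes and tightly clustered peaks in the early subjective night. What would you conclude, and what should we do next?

The tempting reading is that the clock in CRH neurons is dispensable, leaving the adrenal clock as the timer. Before accepting either half, I would ask what else could make these groups match.

An effect of the Cre knock-in is covered by your Cre-only males. Light cannot be driving the rhythm in darkness, and handling every four hours should not by itself create one daily peak. Rhythmic feeding and gut transit could shape fecal measurements, but they would have to conceal a hormonal defect remarkably well to leave both amplitude and phase unchanged. Three days might miss slow drift, which limits the claim to that window.

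The larger gap is whether the groups differ in the intended way at all. Ear punches establish which alleles a mouse inherited, but say nothing about excision in the hypothalamus. Cre must remove both Bmal1 copies in each relevant neuron, and efficiency varies between floxed loci, even when a driver activates a reporter well. CRH neurons also pool their output in the portal blood, so a spared fraction might sustain a normal rhythm. Nothing you have measured excludes that, and I consider it a serious risk.

Even complete deletion would not single out the adrenal. The suprachiasmatic clock should remain largely intact, and I know that it reaches both the paraventricular nucleus and, through sympathetic pathways, the adrenal. It could impose a rhythm on cells that have no working clock of their own.

For now, I would conclude only that this genotype retains a fecal corticosterone rhythm over three days in darkness. Next I would collect brains from these same mice at one circadian time when BMAL1 is readily detectable, and count nuclear BMAL1 in paraventricular cells identified by Crh RNA, blind to genotype. Bulk tissue would blur the answer with neighboring cells.

If many mutant CRH neurons retain BMAL1, we need a more complete deletion before judging their clock. If nearly all have lost it, we can call that clock unnecessary under these conditions and test the adrenal mutants next quarter as an open question.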